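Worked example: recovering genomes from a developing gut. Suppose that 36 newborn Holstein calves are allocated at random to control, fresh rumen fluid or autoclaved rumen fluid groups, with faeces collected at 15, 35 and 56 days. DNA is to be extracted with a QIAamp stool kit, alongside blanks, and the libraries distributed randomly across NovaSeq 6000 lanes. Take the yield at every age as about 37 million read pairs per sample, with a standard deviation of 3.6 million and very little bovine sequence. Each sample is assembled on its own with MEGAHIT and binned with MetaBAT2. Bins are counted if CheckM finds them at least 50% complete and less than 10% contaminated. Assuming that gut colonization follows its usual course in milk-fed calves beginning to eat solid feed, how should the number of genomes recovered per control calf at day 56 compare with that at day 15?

The number of genomes recovered depends on how many organisms are present and how many of them receive enough coverage to assemble and bin.

At day 15, a milk-fed calf has a fairly simple faecal community, dominated by groups such as Bacteroides, Faecalibacterium, lactobacilli and bifidobacteria. By day 56, solid feed has supplied new substrates and many more anaerobes have established, making the community richer and more even.

Could that diversity spread the reads so thinly that fewer genomes are recovered? Assuming 150-base reads, 37 million pairs give about 11 Gb. A 3 Mb genome needs roughly five- to tenfold coverage to yield a half-complete bin, which corresponds to about 0.15 to 0.3% of the DNA. For recovery to fall, the older community would have to be so finely divided that fewer species cleared this threshold. That can happen in soil, but a young calf's gut is far less diverse. At day 15, a few dominant organisms absorb much more coverage than they need, and by day 56 those reads are shared among more species that can still be assembled. Rare organisms and mixtures of close strains will be missed at both ages.

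Depth varies by only about 10% and is the same on average at each age, and host DNA takes very little of it, so neither distorts the comparison.

Control calves should therefore yield more genomes each at day 56 than at day 15.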